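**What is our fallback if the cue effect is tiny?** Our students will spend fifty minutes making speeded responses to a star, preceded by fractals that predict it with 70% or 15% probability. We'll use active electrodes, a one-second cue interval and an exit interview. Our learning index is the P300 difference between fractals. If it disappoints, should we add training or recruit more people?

**Accepted answer:** Both fixes assume that learning is enough to produce the signal. When detection depends on an additional process, you can have plenty of what you want and see nothing. Certain amino-acid-activating enzymes are silent in a screen, probably because it needs their reverse reaction, yet register in one needing only the forward reaction.

For you, the additional process is probably preparation. Bored students may know the fractals perfectly and simply wait for the star, and you would be retraining people who had already learned.

Reanalyse first, because the P300 boost can reflect trial-by-trial cue use, though not every lab finds this. Take students who can state the rule, and measure parieto-occipital amplitude at 300–600 ms. Compare fractals on trials matched within students for response time, using 5, 10 and 15 ms limits. Also compare the fastest and slowest thirds for the 70% fractal. If only the speed comparison shows the enhancement, switch your learning index to the interview or a forced-choice test.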